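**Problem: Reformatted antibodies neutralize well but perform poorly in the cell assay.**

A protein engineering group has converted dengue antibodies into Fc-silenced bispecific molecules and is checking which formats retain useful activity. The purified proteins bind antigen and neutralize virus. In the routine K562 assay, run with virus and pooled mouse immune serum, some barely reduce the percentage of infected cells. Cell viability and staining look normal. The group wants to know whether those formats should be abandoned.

**Likely cause.** Such readings can arise when serum antibodies coat the virus and the test molecule competes poorly with them. The result then reflects the serum as well as the molecule. Mice and humans produce different antibody mixtures, so a format that looks inactive here may work against human serum. Repeating binding or neutralization measurements will not settle the matter, especially across epitopes, because neither includes the competing antibodies.

**Remedy.** Changing the serum source matters most.

1. Source several human convalescent sera from primary infections with serotypes other than the assay virus. Do not pool them.
2. Determine the dilution at which each gives the most infection in FcγRIIA-bearing K562 cells.
3. Hold virus and diluted serum together for 30–45 minutes. Add the test molecule in a twofold series starting at 2,000 ng/mL, and wait about as long again.
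4. Add cells and count the infected fraction by flow cytometry 48 hours later.
5. Express each result as a fraction of that donor's serum-only infection.
6. Confirm in mice with the same sera, piloting each dose. Transfer serum on day −1, challenge sublethally on day 0, and treat on day 1. Test every format against each serum.
7. Verify that a known protective antibody rescues the animals, that nonimmune human serum recipients survive, and that enhanced animals given a nonbinding Fc-silenced control reach humane endpoints.
8. Abandon formats on the basis of human-serum failure, preferably with two or more donors. Retain mouse-serum results for ranking.

**Cautions.** For conventional antibodies, a fraction under roughly 0.5 at 1,000 ng/mL tentatively indicates protection. That rule rests on little data, and larger constructs supply fewer molecules at equal mass. Recalibrate it against your own survival results. Human serum may also be a less demanding test, and success does not establish clinical benefit.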